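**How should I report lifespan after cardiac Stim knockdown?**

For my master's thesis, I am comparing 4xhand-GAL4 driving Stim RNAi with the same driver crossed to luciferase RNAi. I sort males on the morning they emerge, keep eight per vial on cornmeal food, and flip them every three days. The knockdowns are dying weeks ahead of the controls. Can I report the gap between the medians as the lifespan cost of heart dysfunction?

**Best answer:** Not yet. Look for blisters and tears in their wings. Your driver probably disrupts the wing hearts too, and ragged wings may trap flies, a danger your luciferase controls escape. Your gap could be around 2.5 times too large, though that figure is tentative. Start fresh cohorts and snip both wings near the hinge on eclosion day, treating every fly of both genotypes identically. Report the wingless control median minus the wingless knockdown median. Also run tinC-GAL4, which leaves wings normal and should give a comparable gap.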